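A soil column is meant to show how fast a pollutant washes out of soil. It often rests on sand, included only for drainage. Yet the air-water interfaces in drained sand capture the surface-active pollutant PFOS, which arrives late at the outlet, so the soil seems to hold it better than it does.

An enzyme that rearranges sugar chains can likewise seem feeble on paper while working well on dissolved substrates. It probably clings to the fibres and reaches few chains, and the shortfall is mistaken for a chemical preference. In both cases, the apparent work of an overlooked interface is attributed to the sample.

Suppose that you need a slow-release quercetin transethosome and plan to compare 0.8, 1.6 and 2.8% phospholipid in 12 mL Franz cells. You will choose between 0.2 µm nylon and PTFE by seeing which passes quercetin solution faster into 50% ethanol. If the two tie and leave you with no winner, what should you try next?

Everything you measure must first traverse a porous layer, whose large internal area can hold material back. Like the sand, the membrane lies between source and collector. Like the paper, it may immobilise something, probably whole vesicles, which a solution test never presents to it. Nylon can delay lipid-rich transethosomes enough to make the fastest look slowest, so you could select the wrong product.

A tie with solution does not make membranes interchangeable. Nor should you break it by the larger gap between solution and formulation, since interference widens that gap.

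1. Presoak both membranes in receptor medium for an hour.
2. Run the solution and every formulation, above all the 2.8%, on each, with six replicates for eight hours.
3. Fit the linear part of cumulative release against root time. The slope is the rate, and the squared horizontal intercept is the lag.
4. Cut up used membranes, sonicate in ethanol for 15 minutes and assay.
5. Prefer the membrane with low retention and short lags throughout.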